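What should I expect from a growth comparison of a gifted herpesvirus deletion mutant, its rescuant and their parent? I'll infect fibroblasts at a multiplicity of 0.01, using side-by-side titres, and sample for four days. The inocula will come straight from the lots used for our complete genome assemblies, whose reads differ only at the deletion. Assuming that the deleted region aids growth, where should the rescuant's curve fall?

**Best answer.** Mismatched input is the usual concern, and titrating side by side addresses it. Borrowed reference stocks also invite a question about hidden defects being mistaken for experimental effects. One standard Neurospora mating partner, for instance, scarcely mutates duplicated DNA as others do, probably owing to a damaged gene, and so lowers rate estimates.

For that trouble to arise here, your viruses would need unshared changes outside the target, which could open or close a gap between the curves. Your assemblies already address this, and they describe the lots you will actually use.

Expect the rescuant to track the parent within experimental error, with the mutant below both. Go ahead with ordinary replication and no further sequencing, and attribute a reproducible gap to the deletion.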